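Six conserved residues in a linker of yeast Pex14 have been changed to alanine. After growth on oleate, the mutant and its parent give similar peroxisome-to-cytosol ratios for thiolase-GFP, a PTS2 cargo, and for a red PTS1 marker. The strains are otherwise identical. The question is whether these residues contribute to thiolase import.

A quick verdict of "dispensable" would confuse equal delivery with equal capacity. Thiolase rides on Pex7, which is reused. In a rough model, with N carriers each making r deliveries per minute and cargo supplied at rate S,

import = min(S, N × r).

Whenever N × r exceeds S, the images reflect supply and reveal little about r. A slower mutant can therefore look perfect. To expose r, choose N so that

N × r(mutant) < S ≤ N × r(wild type).

In practice, repress Pex7 translation with a tetracycline-responsive riboswitch. Try a tenfold reduction, easing off if wild type falters, since that figure has narrow support. Confirm equal Pex7 levels by immunoblot and remeasure both reporters. A new thiolase gap with normal PTS1 import means the residues are required when Pex7 is limiting.

Because r covers both entry and return, also locate Pex7 at native expression. Clear lysates at 2,000g and pellet organelles at 20,000g. A larger pellet share of total Pex7 in the mutant suggests failed return.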